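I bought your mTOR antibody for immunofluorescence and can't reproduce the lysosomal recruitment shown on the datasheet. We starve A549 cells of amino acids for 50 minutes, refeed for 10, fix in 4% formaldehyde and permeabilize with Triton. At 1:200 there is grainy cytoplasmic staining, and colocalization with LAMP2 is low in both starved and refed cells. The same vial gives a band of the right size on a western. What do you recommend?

I'd first check that refeeding activates mTORC1, then optimize the staining. The western is encouraging, but doesn't establish performance in fixed cells.

1. Blot parallel wells for phospho-S6K Thr389, which should fall with starvation and rebound on refeeding. If it does, focus on staining. Otherwise, rinse twice, starve in amino acid-free medium with dialyzed serum, and refeed with the complete mixture, including glutamine, for 10, 20 and 30 minutes.

2. Permeabilization is my leading suspect, because Triton can extract lysosomal membranes. Fix immediately for 15 minutes at room temperature, then compare 0.1% Triton for 5 minutes with 0.1% saponin, keeping saponin in the blocking and antibody solutions. LAMP2 should form crisp puncta or rings.

3. Titrate the antibody at 1:100, 1:200, 1:400 and 1:800 overnight at 4°C, after an hour in 5% normal serum. Excess antibody can bury the puncta in grainy background. Include a secondary-only control.

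4. Take confocal sections at identical settings and compare mTOR intensity inside the LAMP2 mask with nearby cytoplasm. Much mTOR stays diffuse, which can obscure recruitment in whole-cell correlations.

5. Run the datasheet's cell line and protocol alongside, or HEK293T cells, where recruitment is well established.

If that control also fails despite a good phospho-S6K response, send us the lot number and images so we can investigate the vial.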